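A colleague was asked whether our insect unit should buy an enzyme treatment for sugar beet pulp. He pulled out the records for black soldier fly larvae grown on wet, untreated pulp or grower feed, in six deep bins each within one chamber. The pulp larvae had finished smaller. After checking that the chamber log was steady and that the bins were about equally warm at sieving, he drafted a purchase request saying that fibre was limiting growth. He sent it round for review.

The bins were probed only at sieving, and that is the weak point of this request. Deep, wet, unsterilised feed generates heat that a chamber sensor does not track. Some feeds heat early, probably through microbial activity, while others warm as the larvae get large. A gap exceeding 20 °C can close by harvest. Fibre may well be the limit, but if the pulp overheated, the enzyme could be money spent on the wrong problem. The draft should say that earlier temperatures are unknown and that either cause is possible.

Before buying, I would repeat the run as follows.

1. Record core temperature in every bin at least daily, starting at loading. This matters most. Add pH, edge temperatures and the position of the larvae, which may escape a hot centre.
2. Weigh a sample each day and calculate percent daily growth as 100 × ln(later weight / earlier weight) / days elapsed.
3. Graph growth, pH and temperature on one time axis. Compare the height, timing and length of the peaks, and test the diet-by-time interaction with bins as the repeatedly measured units.
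4. Look for slowing during or after hot spells, and count survivors. Total the time above several thresholds, such as 37, 40 and 44 °C, because published lethal air temperatures are not core limits.
5. If the histories differ, describe performance as the joint effect of the feed and the conditions it created. A temperature covariate cannot reliably untangle these when only one feed runs hot.
6. Then rear both feeds with and without cooling, keeping ration, moisture and density fixed, and verify that the cooled curves match. How much weight self-heating costs is not established, so we need this direct check.

If cooling narrows the gap, heat is implicated, and we should try shallower beds or more aeration first. If the gap persists at matched temperatures, a small enzyme pilot is justified.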